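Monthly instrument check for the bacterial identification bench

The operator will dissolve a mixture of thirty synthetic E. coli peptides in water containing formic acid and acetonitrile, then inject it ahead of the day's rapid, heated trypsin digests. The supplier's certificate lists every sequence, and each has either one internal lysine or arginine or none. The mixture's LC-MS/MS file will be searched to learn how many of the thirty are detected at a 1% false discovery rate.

Keep the standard limit of two missed cleavages for this check.

1. Confirm that the database contains the certified sequences. None has more than one internal trypsin site, so two admits them all.
2. Leave the wider allowance for the bacterial samples. Gram-negative formic acid/acetonitrile extracts need a starting limit of five after brief, hot digestion, because many of their peptides retain three to five sites. These standards are synthesized with known sequences.
3. Search at two, filter at 1%, and record how many of the thirty appear.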